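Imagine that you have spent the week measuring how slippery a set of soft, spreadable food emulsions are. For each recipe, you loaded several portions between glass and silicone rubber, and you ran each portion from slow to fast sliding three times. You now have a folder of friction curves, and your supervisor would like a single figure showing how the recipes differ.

Which curves go in that figure? Take the first sweep from every fresh portion, average those at each speed, and show the standard deviation across portions. That is your representative Stribeck curve.

You may prefer sweeps two and three because they agree so nicely. But sliding seems to break the emulsion and leave fat on the surfaces, and two measurements of that film can agree very well. Friction drops further for some recipes than for others, so discarding sweep one, or pooling everything, can shrink the differences you came to measure.

Give each later sweep its own average, and use it to judge shear stability. For each portion, subtract the third low-speed peak from the first and divide by the first. A small fall, an unchanged peak width and no local dip in sweep one suggest a stable emulsion.

Now, the film is inferred from curve shapes, mostly in model spreads. So run a stable Newtonian oil on new rubber. If that drifts similarly, condition and clean your surfaces before loading food.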